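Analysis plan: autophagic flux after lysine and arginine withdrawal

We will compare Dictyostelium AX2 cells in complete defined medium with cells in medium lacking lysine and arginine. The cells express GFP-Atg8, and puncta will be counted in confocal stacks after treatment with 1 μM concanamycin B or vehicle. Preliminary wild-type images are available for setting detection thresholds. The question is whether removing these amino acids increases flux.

Exposure time will be fixed by a pilot that includes an atg1 knockout expressing the same reporter. Strong accumulation in healthy wild type is insufficient, because drug-induced aggregates or other labeled membranes would also be counted as flux.

1. Both strains will receive drug or vehicle in both media for 30, 60, 90 and 120 minutes. We will score about 200 cells per group and time across three independent experiments. Viability will be monitored, as the knockout tolerates starvation poorly.

2. Parallel cells will be loaded overnight with FITC-dextran and TRITC-dextran. Recovery of green fluorescence, turning compartments yellow, will indicate neutralization.

3. For every strain, medium and time, we will calculate Δ as mean puncta per cell with drug minus the mean with vehicle. Existing aggregates in the knockout will not disqualify a time.

4. The lower bound will be the first time with impaired lysosomes and reproducibly positive wild-type Δ. The upper bound will be where knockout Δ leaves zero, or earlier if counts saturate or cells deteriorate. Incomplete inhibition will not justify exceeding it.

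5. We will select one time inside the bounds for both media. The interval may be narrow, so any interpolated time will be tested directly. The confidence interval for knockout Δ must exclude effects large enough to change the comparison. If no time passes, we will change the dose or inhibitor.

6. The outcome for each experiment will be log2(drug mean/vehicle mean), with zero indicating no detectable flux. Both means and Δ will accompany it, since a raised baseline lowers the ratio.

7. We will check the conclusion using an EDTA-free protease inhibitor cocktail at 2.5 times its recommended concentration, separately timed in both strains.

Estimates will be treated as relative. They assume negligible autophagy in the knockout and cannot exclude induction of genuine autophagy by the drug.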